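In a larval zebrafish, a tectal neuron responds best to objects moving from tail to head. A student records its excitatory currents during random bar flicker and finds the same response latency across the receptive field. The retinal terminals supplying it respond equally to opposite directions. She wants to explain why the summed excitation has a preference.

Does uniform latency imply matching inputs?

No. Summing overlapping inputs hides differences in size, orientation and surround.

Could those differences matter much?

Yes. They can produce nearly as much selectivity as timing differences, although the evidence comes from models and needs checking in fish.

What should her main experiment be?

She should image individual terminals during bar noise at several orientations, then relate width, elongation, surround and kinetics to position along the preferred axis. Next, she should predict new motion responses from their sum, equalizing each property to find which matters.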